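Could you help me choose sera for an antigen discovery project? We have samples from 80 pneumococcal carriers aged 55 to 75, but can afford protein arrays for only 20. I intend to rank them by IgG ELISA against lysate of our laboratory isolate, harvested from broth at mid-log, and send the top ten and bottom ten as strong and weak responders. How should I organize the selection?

Settle the coating before you rank anyone. Adult carriers' sera generally give weak signals on broth lysate and stronger ones on biofilm lysate from a good biofilm former. Your bottom ten would not necessarily be weak responders, and equalizing total protein does not equalize individual antigens.

1. Assess your isolate with crystal violet. If it makes little biofilm, include a strong former such as TIGR4.
2. Seed a 100 mm polystyrene dish with culture diluted 1:100 in Todd-Hewitt broth with yeast extract. Allow 24 hours at 37°C in 5% CO₂.
3. Rinse the adherent cells twice, recover them in 1 mL PBS and spin them down. Separately, harvest broth cells at an optical density of 0.3–0.5.
4. Give both the same detergent lysis, assay protein, and coat separate wells overnight at 4°C with 2 µg/mL in PBS.
5. Run all 80 sera at 1:1,000 on each coating.

Choose the array samples with both readings in front of you, and fill the weak group from people who are low on both.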